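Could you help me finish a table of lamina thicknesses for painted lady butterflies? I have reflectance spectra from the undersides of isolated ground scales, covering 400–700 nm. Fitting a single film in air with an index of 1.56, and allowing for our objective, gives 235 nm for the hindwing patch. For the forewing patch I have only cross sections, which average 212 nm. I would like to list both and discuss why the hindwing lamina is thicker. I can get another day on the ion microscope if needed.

Those patches may be equally thick. Lamina spectra tend to run 40–80 nm redder than sections predict, so optical fits come out 20–25 nm above sectioned values. Your 235 nm provisionally corresponds to 210–215 nm in section. Nobody knows why, but slight tilt contributes only about 1 nm, and deducting metal coating enlarges the gap.

Spend the microscope day on calibration, since the offset has not appeared uniformly across labs.

1. Choose ground scales spanning several thicknesses, including both patches, and record their underside spectra.
2. Section them, then tilt until the lamina's visible face flips from upper to lower at the measurement site. Take twelve or more readings over three scales per patch.
3. Fit each spectrum as before, and average the fitted minus sectioned thicknesses, reserving some specimens.
4. Check that subtracting this offset recovers the reserved specimens' sectioned values. Investigate if the offsets are erratic or the spectral shapes disagree.
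5. Correct your optical estimates and label them as calibrated.

Discuss a difference between the wings only if it survives that correction.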